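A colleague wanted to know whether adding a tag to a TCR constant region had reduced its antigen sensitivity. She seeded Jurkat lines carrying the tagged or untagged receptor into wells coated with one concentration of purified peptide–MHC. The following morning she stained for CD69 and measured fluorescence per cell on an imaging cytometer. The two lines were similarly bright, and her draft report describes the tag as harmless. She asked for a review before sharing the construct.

The report needs an earlier measurement to support that claim. Coated wells and a camera do not change how CD69 behaves: it accumulates and then levels off, giving a handicapped receptor all night to draw even. A tag that raised the antigen requirement around tenfold might go unnoticed.

She should image replicate plates at 2, 4, 6 and 20 hours and select a point when the untagged line is clearly induced but still brightening. About 4 hours is the working choice, although support for that exact time is slim and coated surfaces may shift it.

At that time, she should test both lines across a series of coating concentrations, with antigen-free wells and receptor-negative cells as controls. Surface CD3 and ligand binding per CD3 must be comparable. Anti-CD3 wells need the same short incubation, because an overnight control could also disguise a generally slow line.

The cost of the tag is the concentration the tagged line requires divided by the concentration the untagged line requires for equal brightness. If that ratio is near one, she should sample earlier or check CD3ζ phosphorylation before declaring equivalence.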